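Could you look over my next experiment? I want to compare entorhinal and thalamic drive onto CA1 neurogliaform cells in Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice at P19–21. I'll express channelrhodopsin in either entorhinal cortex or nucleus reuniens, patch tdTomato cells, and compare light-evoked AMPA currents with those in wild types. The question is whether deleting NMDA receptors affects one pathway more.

About half your labeled cells will keep NMDA/AMPA ratios above 1, so pooling could hide a pathway effect. Only about a quarter lose all synaptic NMDA current.

After the light responses, stimulate lacunosum-moleculare electrically in every cell, with inhibition blocked. Measure peak AMPA current at −70 mV, then peak NMDA current at +50 mV in 5 μM DNQX, keeping the stimulus constant. Sort at NMDA/AMPA = 1, confirming small NMDA currents below it.

Double your recordings, and for each pathway compare low-ratio cells separately against escapers, reporter-negative neurogliaform cells and wild types.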